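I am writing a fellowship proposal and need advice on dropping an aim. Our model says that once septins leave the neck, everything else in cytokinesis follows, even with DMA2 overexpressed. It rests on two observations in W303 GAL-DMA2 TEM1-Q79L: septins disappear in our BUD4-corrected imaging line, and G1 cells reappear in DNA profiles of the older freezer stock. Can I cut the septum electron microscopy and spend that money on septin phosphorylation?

Paired observations like yours arise when BUD4 is repaired for filming while cytometry stays with the truncated stock. That repair changes the outcome. Tem1 activation clears septins and sustains proliferation in both, but only truncated cells regain division by cytometry. You have not shown that clearance is sufficient.

Before cutting anything, compare wild type, defect, suppressor and their combination under each allele, confirming both unsuppressed blocks. Measure clearance, ring constriction, 1C recovery and colony growth as distinct outcomes. If corrected cells constrict without regaining 1C, suspect septation or separation and keep the electron microscopy.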